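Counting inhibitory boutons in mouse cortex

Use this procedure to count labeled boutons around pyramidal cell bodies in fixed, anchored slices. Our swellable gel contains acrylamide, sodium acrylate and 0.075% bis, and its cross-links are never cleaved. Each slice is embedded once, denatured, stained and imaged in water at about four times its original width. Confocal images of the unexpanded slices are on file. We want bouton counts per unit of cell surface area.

Follow the ordinary expansion procedure. A bis gel does retain unreacted vinyl groups, and they matter when another gel is polymerized inside it, because the two networks can become bonded. In that situation, the groups are consumed between castings with APS and TEMED in monomer-free water. Here each slice is embedded once. There is no later network for the groups to join, so a quench would serve no purpose.

1. Choose landmarks in the stored images, such as vessel branches and distinctive cell bodies. You will need to find them again to establish the scale.
2. Soak the slice in cold gelling solution, then polymerize it. The cold delays setting so that monomer can reach the full depth.
3. Denature the embedded tissue completely. Tissue that remains mechanically tough resists swelling and can tear.
4. Wash out the denaturant, apply the antibodies, and wash again. Residual detergent can impair binding, and unbound antibody raises the background.
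5. Change the gel into fresh pure water until its size stops increasing. Remaining salt keeps a charged gel from swelling fully.
6. Immobilize the gel and keep it wet during imaging, since drift and drying both alter the apparent geometry.
7. Register the new stacks to the stored ones. Divide expanded landmark distances by the original distances to obtain the expansion factor, and examine the residual mismatch for local distortion.
8. Count the boutons and measure each cell's surface. Divide the measured area by the square of the expansion factor, then divide the count by this corrected area. Use each slice's own factor, because a small error in scale roughly doubles as a percentage of area.

If a gel swells poorly, check the water, the sodium acrylate quality and the amount of bis. If the tissue cracks or warps, check denaturation and anchoring.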